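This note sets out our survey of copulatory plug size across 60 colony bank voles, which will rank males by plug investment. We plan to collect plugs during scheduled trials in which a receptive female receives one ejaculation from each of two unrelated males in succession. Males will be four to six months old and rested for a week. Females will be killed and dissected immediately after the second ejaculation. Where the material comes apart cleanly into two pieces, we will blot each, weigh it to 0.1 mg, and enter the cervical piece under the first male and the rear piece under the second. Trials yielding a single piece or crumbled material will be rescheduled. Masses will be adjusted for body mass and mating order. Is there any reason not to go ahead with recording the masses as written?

The plan requires each piece to come from the male assigned to it and to reflect how much he deposited.

Immediate dissection leaves little time for loss after the second mating, a week's rest should limit depletion, and weighing to 0.1 mg is ample. None of these is a serious concern.

Does position identify the male? If both plugs stayed in place, the first should lie against the cervix. However, male voles intromit repeatedly before ejaculating, which can loosen or remove an earlier plug. The cervical piece could therefore be the first male's whole plug, a remnant, a mixture, or the front of the second male's plug. A clean separation does not settle this, because it could mark either a boundary between ejaculates or a weak plane within one.

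Even if every assignment were right, the first male's piece would measure what survived his rival. A male that deposits a large but easily dislodged plug could rank as a poor investor. Adjusting for mating order removes the average loss, but not losses that vary with the pair of males. Rescheduling single or crumbled plugs could add bias by favoring trials in which the first plug resisted removal.

So I would not record the masses under individual males as written. Rank them from single-male trials, dissecting immediately after one ejaculation and weighing all the plug material, however many pieces it forms. Keep your age range, rest period and body mass adjustment, and repeat the measurement for each male to check that the ranking is stable. Any double-mating masses you still collect should be labelled only as cervical and rear pieces.

I expect single-male plugs to give a more faithful ranking. I cannot tell how often position would misidentify the donor, but I am confident that the present design cannot separate investment from retention.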